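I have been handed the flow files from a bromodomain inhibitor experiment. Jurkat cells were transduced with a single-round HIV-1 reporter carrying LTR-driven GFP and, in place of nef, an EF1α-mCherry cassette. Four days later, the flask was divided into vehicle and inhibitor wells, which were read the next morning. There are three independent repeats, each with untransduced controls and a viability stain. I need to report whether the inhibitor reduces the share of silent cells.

Before counting red-only cells as latent, I want to know whether the vector could be silencing itself. That can happen when the constitutive cassette lies between the tat/rev coding exons. Tat and Rev run short, GFP stays low, and a useful drug can look inert. The remedy is to move the cassette past the second exons, even though Nef is lost. Labs differ on this effect, so with an intronic cassette I would check spliced tat/rev against the parent by RT-qPCR.

Our cassette replaces nef, so it is already downstream. There is nothing to rebuild.

What about dose? Heavier inocula lower the latent fraction, which is why constructs must be compared at matched total infection. Within each repeat, though, my wells came from one transduced flask, so they are matched already.

The usual analysis will do. I will gate live single cells and calculate the silent fraction as mCherry-positive, GFP-negative cells divided by all mCherry-positive cells. Then I will report inhibitor minus vehicle for each repeat, with the mean difference and its confidence interval.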